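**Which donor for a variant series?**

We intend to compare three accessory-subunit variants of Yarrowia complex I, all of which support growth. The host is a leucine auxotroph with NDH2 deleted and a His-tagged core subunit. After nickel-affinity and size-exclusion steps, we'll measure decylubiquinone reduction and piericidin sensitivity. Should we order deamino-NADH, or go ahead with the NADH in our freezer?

**Best answer**

Assigning an entire loss to one component is risky if something else is contributing. For example, a polyamine coating on carbon nanotubes can be overestimated from weight lost on heating in oxygen, probably because the tubes burn along with it.

With Yarrowia, the hidden contributor is normally the alternative dehydrogenase NDH2. It co-purifies unpredictably through both your columns and makes inactive mutants appear active and piericidin-resistant with NADH. That is why even purified enzyme usually calls for deamino-NADH.

Your host, however, has lost the gene, so there is no NDH2 protein to co-purify. Use the NADH you have. Add 200 µM to start wells containing 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A, and compare the linear rates as usual.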